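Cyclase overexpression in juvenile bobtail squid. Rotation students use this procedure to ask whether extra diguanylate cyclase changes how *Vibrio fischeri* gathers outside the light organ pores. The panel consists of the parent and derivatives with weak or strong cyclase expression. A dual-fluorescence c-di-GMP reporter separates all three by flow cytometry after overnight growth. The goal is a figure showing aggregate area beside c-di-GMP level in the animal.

1. Measure area in separate squid given strains marked solely with constitutive GFP. Strong reporter induction may scatter aggregates in the animal even when cultures look healthy.
2. Keep dose and imaging time identical across labels, so that the groups are comparable.
3. Check whether reporter aggregates match GFP aggregates in size, count and packing. Begin with the strong expresser, since a passing parent cannot vouch for it and no safe induction level is known.
4. Mark host c-di-GMP as unreliable for any mismatched strain, because those cells are behaving abnormally.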